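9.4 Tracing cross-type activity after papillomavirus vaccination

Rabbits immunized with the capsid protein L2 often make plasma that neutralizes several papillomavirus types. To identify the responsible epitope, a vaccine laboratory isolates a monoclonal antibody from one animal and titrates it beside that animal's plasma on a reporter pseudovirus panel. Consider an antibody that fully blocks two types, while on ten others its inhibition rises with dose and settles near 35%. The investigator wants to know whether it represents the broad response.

An IC50 table would credit this antibody with two types and imply that other epitopes explain the rest. Whenever several curves finish near or beneath 50%, measure every type at 20% absolute inhibition instead.

Fit y = T/[1 + (m/c)^h] over concentrations c, allowing the ceiling T to vary along with midpoint m and slope h. Then IC20 = m × [20/(T − 20)]^(1/h). A type is sensitive if its ceiling exceeds 20 and replicate curves climb to 20% within the doses used.

The threshold is borrowed from sparse HIV evidence and needs local validation. Titrated identically, an unrelated antibody should give no IC20, and poor neutralizers should not appear broad. Only control scatter justifies raising it.

Shared specificity predicts that antibody and plasma hit the same types, with IC20 falling as ID50 rises. Test this by Spearman correlation, ranking resistant types jointly last in potency, and confirm that epitope-mutant pseudoviruses lose sensitivity to both.

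Publish each maximum alongside IC20, IC50 and IC80 breadth. A 35% ceiling cannot itself explain a plasma ID50, and IC20 breadth does not demonstrate protection.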